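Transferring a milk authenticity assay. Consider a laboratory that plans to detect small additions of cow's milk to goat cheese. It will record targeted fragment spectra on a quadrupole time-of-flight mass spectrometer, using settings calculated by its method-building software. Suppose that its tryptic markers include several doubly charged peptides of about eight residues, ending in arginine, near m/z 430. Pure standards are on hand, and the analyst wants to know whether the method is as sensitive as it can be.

The short, doubly charged, arginine-terminated markers are what catch a specialist's eye. On a Q Exactive Plus, this class usually gives its greatest fragment yield at a direct collision energy of 10-12, about half the value calculated from the customary normalized setting. The best energy is often the lowest available. A calculated setting could overshoot on a time-of-flight instrument as well, and a narrow search around it cannot locate an optimum that far away.

The check takes only a few injections. Run equal amounts of a few short standards at direct energies of 10, 12, 16 and 20, and at the software's value, in random order. Compare summed fragment areas, using ions that are free of interference in cheese digest.

If the low settings win, optimize the remaining markers by beginning at the bottom of the range and advancing two units at a time until signal decreases. Give each marker its own best value. If nothing improves on the calculated settings, keep them and proceed to validation.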